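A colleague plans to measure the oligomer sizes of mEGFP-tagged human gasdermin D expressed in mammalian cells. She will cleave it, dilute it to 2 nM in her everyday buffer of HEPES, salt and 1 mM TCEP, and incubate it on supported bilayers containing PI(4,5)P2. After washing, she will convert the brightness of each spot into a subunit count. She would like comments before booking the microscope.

The main change I recommend is to drop the TCEP from both the dilution and the incubation. It is meant to protect cysteines, but with 2 nM cleaved mouse protein made in bacteria, half an hour in 1 mM TCEP leaves fewer spots on washed PI(4,5)P2 bilayers. DTT and 2-mercaptoethanol do the same, so neither is a substitute.

The effect varies between laboratories and is unproven for human or mammalian-expressed protein. She should therefore start without reductant and include a check. She can divide one cleaved batch at 2 nM, give half 1 mM TCEP for 30 minutes at the same pH, and image both on identical lipids, with uncleaved protein defining background.

Her analysis also needs a count of spots per area, corrected for dilution, ahead of any sizing. A brightness histogram describes only the spots that remain, so it can look respectable even when signal has been lost.

She should proceed without TCEP, restoring it only if the treated half is well above background and at least equals the untreated half in density and brightness.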